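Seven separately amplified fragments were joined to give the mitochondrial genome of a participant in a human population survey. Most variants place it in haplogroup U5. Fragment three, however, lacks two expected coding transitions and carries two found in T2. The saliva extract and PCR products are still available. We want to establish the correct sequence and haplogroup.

Because mtDNA passes down without recombination, one person's fragments should share one lineage. Because each fragment is handled separately, each can come from the wrong person. An exchange therefore produces a lineage switch at fragment boundaries, as seen here.

Two histories could yield this assembly. Either the participant is U5 and fragment three is foreign, or the participant is T2 and the other six are foreign. The first is likelier, but one wrong template tube can supply six reactions, so their agreement is not six independent confirmations.

Under the second history, fragment three reproduces although most of the genome is wrong. Reproduction therefore cannot validate the assembly. Old products reproduce under either history.

Hence we must amplify from the saliva extract, sequencing all of three with its overlaps and at least one other fragment that distinguishes U5 from T2. Two U5 results mean replacing three entirely. Two T2 results mean resequencing the genome. Continued conflict points toward contamination or nuclear copies. Since exchanges can be multiple or reciprocal, check every fragment if DNA permits, and search the batch for the donor.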